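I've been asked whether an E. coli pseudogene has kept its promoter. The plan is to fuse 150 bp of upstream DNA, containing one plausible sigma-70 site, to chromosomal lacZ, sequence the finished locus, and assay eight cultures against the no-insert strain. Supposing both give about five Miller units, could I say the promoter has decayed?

A backwards or damaged insert is the obvious fear, but sequencing covers that. What bothers me is a reference that already does what I'm trying to detect, since a true effect can then show no gain over it. In cultured cells, chelators added to remove zinc can themselves help the proton channel Hv1 open. Albumin, a real activator, then looks inert, probably because both favour the same state.

My mechanism would differ, but I could misread a tie just as easily. Inserting DNA can, for uncertain reasons, lower reporter background. If mine fell to two units, I'd be pronouncing a three-unit promoter dead.

So even with tight replicates, I could only write "weak activity unresolved". I need the same fragment, with identical junctions and its −11 adenine changed to thymine, assayed beside both strains. If expression reproducibly falls, the promoter survives. If it doesn't, I'll report no activity detected from that element under these conditions.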